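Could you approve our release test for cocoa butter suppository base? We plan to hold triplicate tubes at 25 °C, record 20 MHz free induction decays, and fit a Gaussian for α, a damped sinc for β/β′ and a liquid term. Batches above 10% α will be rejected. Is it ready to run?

Not yet, because you prescribe each component's shape and trust the resulting amounts. Whatever a prescription misses gets pushed into something adjustable. Similarly, a free energy fit allowed too little noise makes its curve wiggle to absorb the mismatch.

One sinc probably cannot describe your β/β′ crystals, leaving the Gaussian to collect the remainder. You would reject good batches.

One function per phase can report a quarter of the signal as α when diffraction finds none. Follow 100 µs of decay with a CPMG echo train, and fit non-negative amplitudes over restricted distributions: α Gaussians at 11–13 µs, a family of sincs plus 17–45 µs exponentials for β/β′, semisolid at 50 µs–2 ms, and liquid beyond. A few percent of false α can remain, so confirm borderline batches by diffraction.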